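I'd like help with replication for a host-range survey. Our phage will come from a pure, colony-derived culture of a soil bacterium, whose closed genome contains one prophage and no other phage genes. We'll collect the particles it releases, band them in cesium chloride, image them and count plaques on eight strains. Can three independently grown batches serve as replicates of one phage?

Calling a preparation one thing because it gives one band and one shape can be risky, since different things may coincide. In spectra of mouse lumbar cord, for example, glycine probably supplies most of a peak conventionally assigned to myo-inositol. With environmental isolates, two similar-looking phages can likewise share a band, even after repeated plaque picking, so their hosts get listed under one name.

But there has to be a second phage to hide. Your particles come directly from a pure culture that encodes only one, so there is no source for a companion.

Use the three batches as biological replicates. Plate a dilution series of each on all eight strains, average duplicate plates within batches, and report the resulting host range as that phage's.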